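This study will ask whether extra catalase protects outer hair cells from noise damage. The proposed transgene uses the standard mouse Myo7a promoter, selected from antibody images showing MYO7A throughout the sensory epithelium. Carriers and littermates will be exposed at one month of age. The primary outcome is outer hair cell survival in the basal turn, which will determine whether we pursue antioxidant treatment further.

Survival will be analyzed only after we replace the promoter and confirm basal expression. The Myo7a fragment follows the canonical isoform, which basal outer hair cells essentially lack, although other isoforms make them stain. Keeping it could make catalase look falsely ineffective. We will instead cross a CAG-loxP-stop-loxP-catalase-polyA line to Atoh1-Cre. At exposure age, we will score the positive fraction and transgene intensity relative to MYO6, by turn and hair cell type, under identical imaging conditions. We will then compare basal survival with that of Cre-only littermates.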